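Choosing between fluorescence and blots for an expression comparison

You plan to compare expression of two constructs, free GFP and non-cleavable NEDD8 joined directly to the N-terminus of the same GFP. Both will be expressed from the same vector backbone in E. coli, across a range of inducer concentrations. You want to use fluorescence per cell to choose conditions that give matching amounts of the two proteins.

Assessment. Fluorescence becomes an unfair comparison when two proteins give different amounts of light per molecule. That happens to this fusion in mouse EL4 cells, where the direct junction makes it dim and flow cytometry underreports its accumulation. Work in those cells calls for a SIINFEKL spacer and confirmation by GFP blot.

Here, both the measurement and the conclusion stay within E. coli. In that host the direct fusion is as bright as free GFP, so a weaker signal can be read in the usual way, as less protein. There is no need to rebuild the junction or apply a correction factor.

Action. Grow both cultures in the same medium, with matching temperature, aeration and induction time. Read them at identical instrument settings within the detector's linear range. On a plate reader, subtract the medium blank and divide fluorescence by optical density. Then subtract the corresponding value for empty-vector cells.

Keep both constructs as they are, and select the inducer concentrations at which their corrected fluorescence matches.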